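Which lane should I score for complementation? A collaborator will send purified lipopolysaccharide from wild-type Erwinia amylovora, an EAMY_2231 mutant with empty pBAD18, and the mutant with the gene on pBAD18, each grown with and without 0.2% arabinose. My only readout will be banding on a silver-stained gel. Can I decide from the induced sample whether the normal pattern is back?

Yes. Induction does hide rescue by this construct when the readout is secreted exopolysaccharide, which recovers without arabinose and stays near the mutant level with it. You are scoring lipopolysaccharide banding, however, and that recovers under both conditions, so the induced lane gives the right verdict.

Expect restored bands in the uninduced lane too, and take the empty-vector mutant as your negative control. Load comparable amounts, run the induced sample beside that control and the wild type, and call it complemented if the wild-type pattern returns.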